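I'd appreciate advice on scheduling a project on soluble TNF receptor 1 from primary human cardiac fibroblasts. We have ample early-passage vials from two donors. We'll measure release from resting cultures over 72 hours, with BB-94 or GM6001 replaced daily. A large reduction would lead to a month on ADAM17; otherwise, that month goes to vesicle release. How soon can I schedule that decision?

Senescence often dictates a primary-cell timetable, but your frozen supply removes that pressure. The weak point is a branch in the plan where an ineffective drug ends work on its target. Compounds proven against sudden, triggered cleavage aren't thereby proven against gradual, spontaneous cleavage, so that branch can close a correct line of inquiry.

You could spend your month on vesicles while ADAM17 accounts for much of the release. In vascular smooth muscle, both drugs leave multi-day FAS shedding mostly intact despite high daily doses, although it depends substantially on ADAM17. With no known explanation, I can only suspect the same for your receptor and cells.

Put the decision after stable knockdown, and start that alongside the drugs. Each round takes nine days: two after transduction, two in puromycin, two recovering and three collecting. Use two independent shRNAs and a non-targeting control, verifying depletion before and after collection. Run TIMP-1, TIMP-2 and TIMP-3 overexpression concurrently with an apoptosis check, looking for an effect of TIMP-3 alone. Set the date for when three biological replicates from both donors are analysed.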